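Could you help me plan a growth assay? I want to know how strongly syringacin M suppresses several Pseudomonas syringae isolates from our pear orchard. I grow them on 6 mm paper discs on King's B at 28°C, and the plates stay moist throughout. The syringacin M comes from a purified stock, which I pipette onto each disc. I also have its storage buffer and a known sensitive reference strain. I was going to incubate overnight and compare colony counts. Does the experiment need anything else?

Your ordinary overnight assay suits this question. Moist cultures can hide syringacin M activity when living producers have to supply it, because the protein probably stays inside them even after induction. Those mixtures need drying and regrowth to reveal suppression. You are pipetting on purified protein, so it is already outside any cell and able to reach its targets. Keep the plates moist and proceed as follows.

1. Overlay King's B with 0.5% agar containing 1 mM CaCl₂. Calcium enhances activity, so use the same batch for every isolate.

2. Wash overnight cultures of the isolates and the reference strain, adjust them to OD600 0.01, and spot 5 µL per disc.

3. Prepare a tenfold dilution series of the protein in storage buffer. Add the same small volume to each disc, giving control discs buffer alone. Put different doses on separate plates so that protein cannot diffuse between treatments.

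4. Incubate everything at 28°C for the same overnight period.

5. Vortex each disc in a fixed volume of sterile buffer, dilute promptly to limit carryover effects, and plate for colony counts.

6. For every isolate and dose, calculate log10(CFU with buffer / CFU with protein). Zero means no suppression, and 2 means a hundredfold reduction. If no colonies grow, use the detection limit and report the score as a lower bound.

7. Repeat with independent cultures on other days, and plot suppression against dose with the variation between repeats.

Read the reference strain first. If it is unaffected, check the stock and the medium before calling any isolate resistant. If it responds and an orchard isolate does not, report that isolate as insensitive over the doses tested. These results describe susceptibility, and whether a living producer would suppress the same isolates is a separate question.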